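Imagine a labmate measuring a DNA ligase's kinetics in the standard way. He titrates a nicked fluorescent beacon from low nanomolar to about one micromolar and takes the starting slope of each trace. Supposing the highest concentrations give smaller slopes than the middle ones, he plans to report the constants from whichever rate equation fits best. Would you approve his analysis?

Have him check the downturn by urea gel before choosing an equation. From about 300 nM, beacon assays can show lagging fluorescence and falling rates without any inhibition appearing by gel. Fitting those points depresses Km and kcat or yields a misleading Ki.

He should ligate quencher-free substrate across the same range and calculate early rates from fraction ligated × substrate concentration. If these fall too, he should consider real inhibition. If they hold up, he should fit Michaelis–Menten only below the affected concentrations, with about 10–225 nM as a default, and report apparent constants.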